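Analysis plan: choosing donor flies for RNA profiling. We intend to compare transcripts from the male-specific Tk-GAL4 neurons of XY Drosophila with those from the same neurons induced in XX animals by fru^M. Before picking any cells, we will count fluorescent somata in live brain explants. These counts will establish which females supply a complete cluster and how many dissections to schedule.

The natural first choice is to accept any fru^M carrier as a donor. However, one copy yields the whole cluster over the fru^4-40 deficiency and only partial specification over a wild-type allele. We will therefore use fru^M/fru^4-40 donors, budgeting five to six cells per hemibrain before handling losses. Counts will be compared with male controls by ANOVA and Tukey's test, grouping by both fru alleles. Any fru^M/+ explants will form their own group, with their yield measured in a pilot. We will avoid labeling with fru^FLP, since that insertion reduces fru function.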